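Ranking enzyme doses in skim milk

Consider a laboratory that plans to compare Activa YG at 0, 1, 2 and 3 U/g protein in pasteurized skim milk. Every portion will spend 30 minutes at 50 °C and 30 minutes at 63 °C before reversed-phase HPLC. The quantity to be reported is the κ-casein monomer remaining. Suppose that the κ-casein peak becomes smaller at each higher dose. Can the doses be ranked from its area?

They can. Peak areas mislead in this milk when they are used to claim that the whey proteins have survived. Whey peaks can hold steady or increase while the corresponding monomer bands fade on non-reducing SDS-PAGE, so such a claim needs a gel with an identically heated, enzyme-free control.

Here, however, the analyte is κ-casein. Casein peaks and casein bands both decline with dose under these conditions, and RP-HPLC is an appropriate way to follow the loss. Of the caseins, κ-casein shows the largest proportional fall, which makes it a convenient marker. Ranking the doses also requires no proof of the mechanism by which the monomer disappears.

Prepare and inject all samples in the same way, and integrate κ-casein with consistent limits. For each dose, calculate:

κ-casein peak remaining (%) = 100 × treated area ÷ zero-dose area.

The zero-dose milk is the proper reference because it shares the heating history of the others. Rank the doses by these values, and report the decline as loss of κ-casein monomer.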